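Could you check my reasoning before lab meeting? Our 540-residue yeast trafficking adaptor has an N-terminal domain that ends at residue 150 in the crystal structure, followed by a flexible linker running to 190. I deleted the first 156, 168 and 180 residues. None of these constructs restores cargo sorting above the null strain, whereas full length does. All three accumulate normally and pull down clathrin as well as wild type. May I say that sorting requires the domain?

Yes, that is a sound reading. A series of inactive truncations misleads when the cuts fall inside a fold, because the leftover piece can disable a protein that would work with the whole domain gone. Your domain ends at 150, and all three cuts lie in the linker beyond it, so no such piece exists. You have already tested the remainder alone, and its clathrin binding suggests that it folds. Report that the domain is required for sorting under your conditions, and proceed to alanine substitutions at conserved positions in the full-length adaptor.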